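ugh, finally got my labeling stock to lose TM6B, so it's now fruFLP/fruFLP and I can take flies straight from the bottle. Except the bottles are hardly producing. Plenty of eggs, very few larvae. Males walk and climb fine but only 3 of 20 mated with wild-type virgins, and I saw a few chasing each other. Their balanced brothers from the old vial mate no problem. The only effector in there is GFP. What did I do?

You made fru mutant males. fruFLP is a hypomorphic knock-in, meaning it reduces male-specific fru function, so homozygotes make too little FruM. The TM6B chromosome was supplying their one fully working copy, which is why the balanced brothers are fine. Normal movement, poor mating and males chasing each other are classic signs, and your eggs are most likely unfertilized, since unmated females still lay. The GFP is innocent.

To rescue the stock, cross about ten homozygous virgins to five to ten fruFLP/TM6B males from the old vial. Females don't need FruM, so they should breed normally, and you'll have balanced offspring in about ten days at 25°C. Set up two or three vials, and hang on to the old one. From then on, keep TM6B in the stock and check for Humeral or Tubby when you flip. It should largely maintain itself, because balanced males will father nearly everything.

That cross doubles as your test. If the eggs hatch within a day or two, the males were the problem. If they still don't, try the same kind of females with wild-type males. Poor hatching there would suggest an additional recessive problem in the stock, in which case restart from balanced flies of both sexes.

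For experiments, cross homozygous virgins to males from your driver or a wild-type stock. Every offspring inherits one fruFLP, so you keep most of the convenience, and one copy is normally plenty for labeling. Just make sure the father's third chromosome carries a working fru, since fruGAL4, fruP1-LexA or a fru deficiency would recreate the problem.

If you've already imaged or tested males straight from the homozygous bottles, flag those data as mutant, though not null. Reduced FruM can change cell numbers and arbors as well as behavior, so repeat anything meant to represent normal males in heterozygotes.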